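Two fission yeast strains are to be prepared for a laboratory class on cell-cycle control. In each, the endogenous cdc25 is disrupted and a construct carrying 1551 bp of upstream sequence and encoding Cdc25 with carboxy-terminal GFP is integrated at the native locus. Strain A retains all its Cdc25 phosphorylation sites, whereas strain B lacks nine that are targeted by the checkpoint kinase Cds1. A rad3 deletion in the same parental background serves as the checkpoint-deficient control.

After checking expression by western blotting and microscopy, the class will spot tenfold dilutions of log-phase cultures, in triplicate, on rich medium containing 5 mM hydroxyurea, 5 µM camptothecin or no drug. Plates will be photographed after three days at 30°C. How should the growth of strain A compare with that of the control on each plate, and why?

Strain A's only Cdc25 carries GFP, so the prediction depends on the fusion behaving normally. Cdc25 is essential, so a viable strain has an active fusion, and the native locus and upstream sequence should keep expression near normal. A modest change in activity would mainly alter cell length at division. To resemble the control, A would have to lose most of its checkpoint protection, yet its regulatory phosphorylation sites are intact, Mik1 can still inhibit Cdc2, and fork stabilisation does not depend on Cdc25. The tag should not change the comparison.

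Without drug, both strains should grow to similar dilutions, because Rad3 is dispensable for unperturbed growth. On hydroxyurea, which depletes dNTPs, A should grow well down the series, while the control shows little or no growth. Rad3 activates Cds1 in A, protecting stalled forks and delaying mitosis, whereas the control divides with unreplicated DNA. On camptothecin, A should again far outgrow the control, because trapped topoisomerase I causes breaks during replication, and Rad3 signalling through Chk1 provides time to repair them.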